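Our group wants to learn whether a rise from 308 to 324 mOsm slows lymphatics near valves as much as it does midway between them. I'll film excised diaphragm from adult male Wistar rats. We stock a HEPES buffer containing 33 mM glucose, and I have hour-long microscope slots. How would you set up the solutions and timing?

Create the rise with mannitol, keeping salts and glucose fixed. Sorbitol slows these vessels even without an osmotic change.

Your glucose needs attention too, since 23 mM slows mouse popliteal lymphatics. Compare 16.5 mM with about 5 mM, and use it if frequency holds. Otherwise lower it, rebalance and revalidate.

Bring the baths to 308 and 324 mOsm with mannitol. Film both sites for five baseline minutes, then switch once, running time-matched controls. Limited experience suggests that rates become erratic later, so finish within about 20 minutes of first mannitol contact, equilibration included.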